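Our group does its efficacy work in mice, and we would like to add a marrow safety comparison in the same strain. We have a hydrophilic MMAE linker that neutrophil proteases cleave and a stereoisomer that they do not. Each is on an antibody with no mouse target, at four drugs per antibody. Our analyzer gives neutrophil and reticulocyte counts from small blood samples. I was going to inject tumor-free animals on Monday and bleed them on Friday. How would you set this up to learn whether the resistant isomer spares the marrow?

Dose once a week for four weeks, and judge the isomers on days 22 to 29. A Friday bleed captures acute toxicity, which appears to depend largely on hydrophobicity. Your isomers should be close in that respect. Any benefit of resisting cleavage is likely to emerge as injury accumulates, so a single injection could hide it.

The schedule comes from limited rat evidence, and you will have to confirm both dose and timing in mice.

1. Check both linkers for stability in mouse plasma. Mouse carboxylesterase 1c cuts some peptide linkers, which could create a difference unrelated to neutrophils.
2. Verify comparable loading, hydrophobicity and antibody exposure. For nonspecific binding, use size-exclusion chromatography to measure the high-molecular-weight species formed by dye-labeled conjugates after 96 hours in plasma at 37 °C.
3. Allocate about six mice to each conjugate and to vehicle. Treat intravenously on days 1, 8, 15 and 22, taking the rat dose of 10 mg/kg as a provisional starting point.
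4. Measure neutrophils and reticulocytes ahead of the day 8 and day 22 injections, then terminally on day 29. Skip the optional day 5 sample if blood volume is limiting. Your primary endpoint is the late difference between isomers.
5. At that terminal visit, take sternum and femur and have both myeloid and erythroid cellularity scored. Assay free MMAE if there is enough plasma, bearing in mind that cleavage itself can raise it.

You are looking for early agreement followed by lower counts and emptier marrow with the cleavable isomer. Finish all four doses before considering a higher one. Investigate binding and clearance if the groups separate sharply in week one, and reduce the dose if both become severely depleted. If neither differs from vehicle by day 29, treat the comparison as inconclusive, since mice may tolerate this dose better than rats do.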